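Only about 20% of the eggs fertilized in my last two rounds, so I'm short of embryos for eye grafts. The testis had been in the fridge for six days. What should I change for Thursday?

Use a fresh testis on Thursday. Six days is the likeliest problem: Xenopus laevis testes can last a week or so but often fade sooner, and tropicalis testes are best used the same day. Keep it whole and cold in L-15 or your usual storage saline, and macerate each piece just before use.

For laevis, squeeze eggs into a dry dish and fertilize at once. Crush about a quarter of a testis in 0.5 to 1 mL of 1x MMR, mix it through the eggs and spread them into a single layer. Wait about five minutes, then flood with 0.1x MMR, since low salt activates the sperm. Most eggs should turn pigment side up within 30 minutes. If they don't, repeat with a new squeeze and more sperm.

The other suspect is egg quality, so induce two or three well-rested females, keep their eggs separate, and discard stringy, mottled or puffy white batches. Check a drop of sperm diluted in water under the microscope. If they swim vigorously and fertilization is still poor, switch females and make fresh buffer.

For the grafts, split the embryos between about 14 and 20°C if they are laevis, which spreads the right stage over a longer operating window.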